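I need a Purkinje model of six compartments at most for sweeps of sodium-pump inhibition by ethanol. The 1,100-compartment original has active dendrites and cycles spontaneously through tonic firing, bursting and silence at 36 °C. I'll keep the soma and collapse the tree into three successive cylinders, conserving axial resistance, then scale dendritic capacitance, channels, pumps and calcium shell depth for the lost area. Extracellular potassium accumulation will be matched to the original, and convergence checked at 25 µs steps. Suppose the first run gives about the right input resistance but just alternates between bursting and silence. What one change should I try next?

Getting the input resistance right would tell me that my area correction is roughly sound near rest, but little about how spikes travel. Since silence still alternates with activity, the slow cycle of sodium loading and pump recovery probably survives. What I've lost is the interval when the soma fires without provoking dendritic calcium spikes, so I should ask why those now start immediately.

Calcium handling could do it, because scaled currents entering an unscaled shell would distort activation of calcium-dependent potassium channels. But I've already corrected shell depth. Potassium building up too quickly outside would also bring bursts forward, yet that is matched to the original, and the convergence check covers a numerical artefact. I could probably force a tonic phase by retuning the pumps, but their density is what my ethanol sweeps will vary, and fitting it to repair the geometry would compromise the result.

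That leaves the cylinders themselves. The original has many thin branches that sit at different voltages and reach threshold at different times. My three cylinders put all that excitable membrane into three uniform patches, with a large share now sitting one electrical step from the soma. Conserving axial resistance along an average path doesn't preserve the attenuation seen by each branch. Somatic firing may therefore recruit a whole block of calcium channels at once, where the tree would have stayed below threshold until potassium accumulated. Cutting calcium conductance might delay this, but would also weaken the bursts and the potassium currents that depend on calcium entry. Loosening the coupling addresses the approximation more directly.

My one change will be to raise dendritic axial resistivity, starting at twice its present value, which leaves membrane area and channel and pump totals intact. I'll accept a modest rise in input resistance and judge the run by whether tonic firing precedes bursting over several full cycles. I think coupling is more likely than not the cause, although the factor of two is only a starting estimate.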